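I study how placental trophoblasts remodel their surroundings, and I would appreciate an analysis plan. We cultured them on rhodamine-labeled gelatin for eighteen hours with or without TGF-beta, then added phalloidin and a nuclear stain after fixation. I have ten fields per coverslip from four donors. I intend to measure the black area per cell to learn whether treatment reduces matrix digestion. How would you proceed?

First establish how the black areas formed. TGF-beta can change contractility, so treated trophoblasts might drag gelatin off the glass even if untreated cells never do. Counting those holes could erase a real reduction.

1. Examine uncorrected gelatin and phalloidin images for every donor and treatment. If none shows folding or tearing, threshold normally.
2. Otherwise, classify holes blind. Rimless spots near actin puncta suggest digestion, whereas clean-edged openings beside bright wrinkles suggest tears.
3. Mask tears and wrinkles before estimating background. Apply a common threshold, and divide each coverslip's digested area by the nuclei in the same usable regions.
4. Record torn area, the share of cells excluded, and the percentage with puncta over digested spots.
5. Compare the treatment effect across donors with and without masking, because masking may remove the most responsive cells.

The visual distinction has not been formally validated. Check uncertain holes by repeating with GM6001, a metalloprotease inhibitor that should prevent most digestion but spare mechanical damage. If the two remain inseparable in a condition, report that it cannot be quantified.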